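**Handbook: ranking seed for resistance**

Under blue light, the catalyst deazaflavin oxidises the solvent DMSO and hastens its own destruction. Chemists who compare catalysts in a DMSO-rich mixture, chosen to dissolve iridium complexes, therefore underrate how well it works in watery buffer.

Simulators meet similar trouble when they shrink all electrical charges by one conventional factor. Magnesium binds acidic groups about right, but calcium can bind too weakly, probably because it really retains more charge. A false preference for magnesium results.

In both, a setting adopted for uniformity suits the contestants unequally and helps to pick the winner.

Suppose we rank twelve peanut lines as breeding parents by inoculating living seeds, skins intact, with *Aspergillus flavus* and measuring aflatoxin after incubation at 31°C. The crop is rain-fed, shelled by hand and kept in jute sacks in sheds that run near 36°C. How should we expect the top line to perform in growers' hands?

Our incubator temperature corresponds to the solvent or the charge factor, and the lines to the catalysts or ions. The winner may merely be the line best suited to 31°C, and we could breed from it for an advantage that the sheds erase.

The reason to fear heat comes from maize. There, kernels resistant at 31°C can become as contaminated as susceptible ones at 35°C, probably because their defences weaken while the fungus keeps making toxin. The evidence covers few varieties, and for peanut this is only a suspicion. Make no forecast until you have done a second, hotter screen:

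1. Incubate the lines concurrently at 31°C and 36°C, with the same isolate, moisture and duration.
2. Use at least three replicates in each of two runs.
3. Include killed seeds. A rise with heat confined to living seeds points to failing resistance.
4. Favour parents whose higher mean toxin level across the two temperatures is lowest.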